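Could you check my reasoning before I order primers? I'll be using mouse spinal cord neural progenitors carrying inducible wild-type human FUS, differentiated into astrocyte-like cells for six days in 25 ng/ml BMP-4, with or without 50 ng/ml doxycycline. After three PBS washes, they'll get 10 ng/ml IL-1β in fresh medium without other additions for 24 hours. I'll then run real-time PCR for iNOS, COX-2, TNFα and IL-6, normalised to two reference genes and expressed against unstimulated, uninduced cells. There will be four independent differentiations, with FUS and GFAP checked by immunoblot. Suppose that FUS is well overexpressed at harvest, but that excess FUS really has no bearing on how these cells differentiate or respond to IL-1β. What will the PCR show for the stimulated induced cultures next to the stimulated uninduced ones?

They should look essentially the same. IL-1β should raise iNOS, COX-2, TNFα and IL-6 above the unstimulated, uninduced baseline, by different amounts for each gene, but the ratio of induced to uninduced stimulated cultures should be near one.

The thing I'd stop to think about is doxycycline, since only one group gets it and tetracyclines can dampen inflammatory gene expression. Could that lower the induced group's response even though FUS does nothing? Your 50 ng/ml is about 0.1 µM. The anti-inflammatory effects in culture generally need micrograms per millilitre, so you're roughly twenty to several hundred times below that range. You then wash three times and stimulate for 24 hours without the drug, which lowers exposure further.

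I suppose six days of treatment could leave a lasting change, perhaps through inhibition of mitochondrial translation. But that too is mainly a concern at considerably higher concentrations, and I wouldn't expect this dose to shift differentiation or the cytokine response appreciably. Your GFAP blots should be similar between groups.

Washing out the inducer doesn't undermine the comparison either, because FUS is still well overexpressed at harvest. Both groups come from the same line and get the same BMP-4, washes and IL-1β, so on your premise there is nothing substantial left to separate them.

You will see scatter, especially in fold induction for genes such as iNOS that are barely detectable at baseline. Compare the stimulated groups on their ΔCt values, paired within each of the four differentiations. I'd expect small differences in either direction, with no consistent effect of induction on any of the four genes. Go ahead and order the primers.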